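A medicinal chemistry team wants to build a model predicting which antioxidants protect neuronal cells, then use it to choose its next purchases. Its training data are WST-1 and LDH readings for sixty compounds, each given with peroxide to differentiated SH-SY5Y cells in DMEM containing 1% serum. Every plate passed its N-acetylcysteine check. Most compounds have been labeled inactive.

**1. Are the labels ready for modeling?**

They are not. This medium can mask protection, so the model could learn to reject useful compounds. N-acetylcysteine succeeds in DMEM and Neurobasal alike and gives no warning. For now, each negative means "no protection detected in this medium at this injury level."

**2. What should the team do first?**

It should retest the negatives in cells transferred one day beforehand to phenol red-free, serum-free Neurobasal-A with 0.4% antioxidant-free B27, alongside DMEM cultures. Peroxide needs separate titration to match injury, because the same dose can do about twice the damage in Neurobasal. Compounds go in with peroxide for 24 hours at closely spaced, nontoxic concentrations, with 5 µM carnosic acid as the reference.

**3. How should the results enter the model?**

Use percent protection within each medium: 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). Test the compound-by-medium interaction before labeling anything medium-dependent. Masking is known for only one compound, so many negatives may hold, and neither medium is proven to predict animal outcomes better.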